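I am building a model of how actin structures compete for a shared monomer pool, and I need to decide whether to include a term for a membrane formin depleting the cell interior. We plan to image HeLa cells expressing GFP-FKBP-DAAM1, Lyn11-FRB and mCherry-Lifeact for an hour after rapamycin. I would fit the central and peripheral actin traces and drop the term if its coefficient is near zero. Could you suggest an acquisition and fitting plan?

Get DAAM1 to the membrane by giving 500 nM latrunculin A at the same time as 1 µM rapamycin. In your cells, the intact actin network restricts this fusion so much that rapamycin alone barely shifts it in an hour. You could fit a coefficient near zero and discard the term without ever having supplied the input it describes.

1. Image both channels before treatment. Define a peripheral band and a central region for each cell, and record their background-subtracted intensities.

2. Add the two drugs and take frames often, for example every 30 seconds. Actin will collapse into small foci, which survive only about five minutes when rapamycin is present.

3. A practical time to end the pulse is when those foci have formed and GFP clearly outlines the cell, generally 15–20 minutes in. You need not wait for the cytoplasm to empty. Record each cell's membrane enrichment as the model's input.

4. Exchange into medium with 1 µM rapamycin and no latrunculin. Start acquiring immediately, and call this time zero.

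5. Put sister dishes through an equally long latrunculin pulse and the same exchange, omitting rapamycin throughout. Expect these cells to restore a cytoplasmic network, while those with recruited DAAM1 accumulate actin at the membrane and lose it from the center.

6. Correct for bleaching and normalize both groups in the same way. Start the model from the measured state at washout, since these data describe regrowth from a depolymerized condition.

7. Estimate ordinary recovery from the sister dishes. Then fit the recruited cells with and without your membrane formin term, and compare predictions on dishes left out of the fitting.

Keep the term if it accounts for the peripheral gain and central loss beyond ordinary recovery. If it misses that pattern, revise its form and refit.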